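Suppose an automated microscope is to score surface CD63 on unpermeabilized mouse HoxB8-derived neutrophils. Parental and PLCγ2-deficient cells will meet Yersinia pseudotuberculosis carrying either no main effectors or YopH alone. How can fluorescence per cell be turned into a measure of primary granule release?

Stimulated brightness S equals resting brightness R plus an increase. PLCγ2 loss lowers R, so S alone confounds the two. Image each condition unstimulated and calculate S − R and S/R.

That increase need not represent cargo release, since other vesicles also carry CD63. YopH blocks myeloperoxidase (MPO) release yet only halves the CD63-positive fraction, albeit in separate assays at unequal doses. Therefore assay MPO from the imaged wells.

For both signals, inhibition = 1 − (test increase/control increase). If they agree, use the images. Otherwise, confirm with elastase and follow the cargo.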